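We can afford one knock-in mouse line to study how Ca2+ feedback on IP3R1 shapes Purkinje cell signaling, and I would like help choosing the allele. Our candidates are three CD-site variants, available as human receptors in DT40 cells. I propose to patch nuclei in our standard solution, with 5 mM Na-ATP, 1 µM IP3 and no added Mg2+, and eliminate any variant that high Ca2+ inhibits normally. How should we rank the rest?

Fix the elimination step first, because it could throw out your best allele. CD-site variants with a real loss of inhibition can be indistinguishable from wild type at 5 mM Na-ATP. Tenfold more IP3 fails to reveal the loss in the double mutant, so do not rely on that.

Screen all three against wild type at 100 µM Na-ATP, keeping IP3 at 1 µM and leaving out Mg2+. Retain your standard solution as a companion series. Expect the lower ATP to preserve most peak activity while moving the peak to roughly 1–10 µM Ca2+. In both series, start on the rising limb and continue well past 10 µM, until wild type has clearly fallen. Calculate and measure each buffer's free Ca2+, allowing for binding to ATP.

Favor variants with normal activation and peak, since changes there would complicate the mouse phenotype. Rank those by how far their open probability exceeds wild type on the falling limb at 100 µM ATP, and document both series. Take the variant with the clearest reproducible excess forward, even if it looks ordinary at 5 mM.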